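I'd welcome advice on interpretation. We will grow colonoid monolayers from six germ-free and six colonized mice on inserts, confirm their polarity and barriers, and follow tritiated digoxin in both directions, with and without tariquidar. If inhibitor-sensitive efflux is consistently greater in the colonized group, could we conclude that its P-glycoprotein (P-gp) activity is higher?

You are comparing metabolically different cells through a probe, which resembles a design that can mislead. When cells must convert a probe before it becomes detectable, a change in conversion passes for a change in the process being studied. With calcein-AM, for example, colonization can induce the carboxylesterases that create fluorescence, probably making colonoids brighter even when P-gp rises. A closed lumen confuses matters further by retaining exported dye.

That error requires an activation step, and your probe has none. Tritiated digoxin is countable from the moment you add it, and you sample both sides of the epithelium directly.

So yes, that result would support higher P-gp activity in the colonized cultures. Calculate basolateral-to-apical permeability over apical-to-basolateral permeability as usual, and report the tariquidar-sensitive difference with each mouse as one replicate.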